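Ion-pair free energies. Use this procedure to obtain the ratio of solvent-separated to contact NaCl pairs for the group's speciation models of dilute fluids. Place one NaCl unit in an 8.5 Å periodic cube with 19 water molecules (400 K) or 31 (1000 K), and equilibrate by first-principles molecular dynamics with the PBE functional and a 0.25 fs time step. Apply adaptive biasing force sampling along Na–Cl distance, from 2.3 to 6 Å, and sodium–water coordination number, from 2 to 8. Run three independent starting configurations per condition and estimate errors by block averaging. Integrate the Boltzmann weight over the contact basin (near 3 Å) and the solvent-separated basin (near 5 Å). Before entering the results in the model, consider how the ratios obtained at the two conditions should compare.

Let's draw the cell first. One NaCl in an 8.5 Å cube is about 2.7 M, so we expect some distortion from neighbouring images. We might tolerate that for a trend, but half the box is only 4.25 Å, and our solvent-separated basin lies beyond it.

If we put chloride 5 Å from sodium along an axis, its image sits 3.5 Å away, nearly in contact. If we use minimum-image distances, those directions disappear instead: only about 55% of the spherical shell survives at 5 Å, and 13% at 6 Å. The contact basin keeps its whole shell, so geometry alone roughly halves our ratio. We could correct that volume, but not the hydration shells shared with images. All three runs will share this bias.

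Would it cancel between conditions? The geometric part partly would, but screening and packing differ, since the densities are about 1.1 and 1.7 g/cm³. That compression favours hydration, so we cannot assume that hotter means more contact pairing.

The dense 1000 K fluid may well give the higher solvent-separated fraction, but neither ratio should enter a dilute speciation model. We should repeat at matching pressures in boxes of at least roughly 14–16 Å and check convergence with size.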